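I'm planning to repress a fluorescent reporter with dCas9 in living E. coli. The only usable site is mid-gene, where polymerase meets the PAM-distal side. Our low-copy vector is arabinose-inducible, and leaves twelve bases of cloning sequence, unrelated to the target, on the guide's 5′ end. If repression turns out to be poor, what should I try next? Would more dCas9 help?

Best answer: Look first at the loose end on the side from which your block gets dismantled. Where an enzyme peels a paired strand away, a free flap probably helps it begin. Filling every site doesn't stop that eviction.

Your cloning leftovers could be such a flap, in which case you might discard a usable site because of the vector.

With purified polymerase, an unpaired 5′ extension weakens the PAM-distal block, while an extension that pairs with the displaced DNA strand strengthens it by bridging the bubble. Neither effect is established in cells, so test it. Compare your construct with one lacking the leader and one carrying a six- or seven-base inverted repeat that pairs with that strand. Keep induction equal and map the guides' actual 5′ ends. If the effect carries over, fluorescence should fall in that order.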